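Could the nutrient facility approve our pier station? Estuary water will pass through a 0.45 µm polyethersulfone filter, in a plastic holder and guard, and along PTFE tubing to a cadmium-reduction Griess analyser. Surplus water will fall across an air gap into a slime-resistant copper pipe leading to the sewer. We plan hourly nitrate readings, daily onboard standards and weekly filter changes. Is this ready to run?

Silt scattering light is the usual concern at a pier, but your filter removes it. We also looked at the biocidal metal in your plumbing, since anything that samples pick up and standards escape can weaken a reaction unnoticed. Microbiologists meet a similar pattern when acidic culture fluid, by an unknown mechanism, dims the fluorescent bacteria used to test it for antimicrobials.

Copper ahead of an analyser like yours can remove a fifth or more of the estuarine nitrate signal, probably because Cu(I) breaks down the dye's precursor. For that to happen, the leached metal must reach the reagents. Your supply line is entirely plastic, and water touching the pipe is already on its way to the sewer, with no route back across the gap.

The station is ready. Keep the copper drain, start the hourly readings, and run the standards and filter changes as scheduled.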